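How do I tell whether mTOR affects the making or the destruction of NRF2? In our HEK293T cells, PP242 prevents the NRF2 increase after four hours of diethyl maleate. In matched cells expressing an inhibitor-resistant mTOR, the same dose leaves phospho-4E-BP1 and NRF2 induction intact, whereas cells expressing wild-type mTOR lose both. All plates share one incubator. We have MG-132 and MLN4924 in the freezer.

You can go straight to a degradation block. Attribution becomes a problem when it rests on PP242 alone, since that compound can stop NRF2 induction in HEK293T cells where Torin1, rapamycin and starvation do not. The evidence for that is modest and inconsistent across labs, so each system needs its own check. Your resistant mTOR provides it. The drug's other targets remain exposed in those cells, yet induction returns, which ties your effect to mTOR.

1. Plate cells at equal density for vehicle and PP242, each with no blocker, 10 μM MG-132 or 2 μM MLN4924. Leave out diethyl maleate, since the blockers will stabilize NRF2 themselves.

2. Use your established PP242 dose and pretreatment time, then add the blockers for three to four hours. Keep solvent and oxygen the same throughout.

3. Blot NRF2 and a loading control within the linear range of detection. Include phospho-S6K and phospho-4E-BP1 to confirm inhibition on the day, plus phospho-AKT Ser473 if you intend to discuss mTORC2.

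4. Calculate accumulation as loading-normalized NRF2 with blocker minus that without. Across independent repeats, test directly whether it differs between PP242 and vehicle.

5. If NRF2 accumulates normally under PP242, reduced synthesis is unlikely. Look next at whether mTOR inhibition weakens stabilization by diethyl maleate, for example with a cycloheximide chase.

6. If accumulation falls with both blockers, reduced production is the better explanation. Measure NRF2 mRNA before calling it a translation effect, since less transcript would give the same blot.

Carry the resistant cells through these steps so that you can connect whichever change you find to the rescue you already have. It is reasonable to describe induction as dependent on mTOR kinase activity under your conditions.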